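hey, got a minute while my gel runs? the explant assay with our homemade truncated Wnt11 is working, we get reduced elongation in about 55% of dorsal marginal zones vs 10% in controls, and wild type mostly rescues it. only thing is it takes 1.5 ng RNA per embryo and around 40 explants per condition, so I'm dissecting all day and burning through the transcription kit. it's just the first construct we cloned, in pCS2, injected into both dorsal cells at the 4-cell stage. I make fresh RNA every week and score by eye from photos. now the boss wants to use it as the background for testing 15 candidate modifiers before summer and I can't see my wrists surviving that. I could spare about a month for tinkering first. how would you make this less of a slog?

I'd spend the month on a more potent construct and a readout without dissection, since 1.5 ng leaves little room for modifier RNA.

- Compare yours with the published Xenopus dnWnt11 and two or three new truncation endpoints at 100 to 1500 pg. A dozen residues can shift potency either way depending on the ortholog, so try just after the conserved cysteine and about 12 residues earlier (favor residue 271 if yours is human), with no vector-encoded tail. Check the Kozak sequence and signal peptide. Choose by protein level on a blot and absent pitx2c (bilateral suggests overactivation), and confirm wild type rescues the winner.
- Linearize with NotI to keep the polyadenylation signal, make one big SP6 batch, and freeze single-use aliquots at minus 80. They last months.
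- Screen whole embryos for axis length in Fiji at a half-maximal dose, including each modifier alone. Save explants for the best three or four hits, where length to width ratios should need fewer per condition.

If nothing beats your construct by week three, keep it. Whole embryos alone will spare your wrists.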